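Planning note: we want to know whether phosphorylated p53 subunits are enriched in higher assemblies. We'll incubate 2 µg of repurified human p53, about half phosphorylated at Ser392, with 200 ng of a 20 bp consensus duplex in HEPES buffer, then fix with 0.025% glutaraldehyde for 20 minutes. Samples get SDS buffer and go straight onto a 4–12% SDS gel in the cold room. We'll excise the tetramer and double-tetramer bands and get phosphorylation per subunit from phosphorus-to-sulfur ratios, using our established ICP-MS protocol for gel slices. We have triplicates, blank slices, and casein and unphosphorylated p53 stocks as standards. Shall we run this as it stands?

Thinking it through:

Phosphorus over sulfur should give phosphorylation per subunit, provided all the phosphorus in a band belongs to protein. HEPES avoids phosphate background, and an established gel protocol with blank slices should handle sulfur from buffer and SDS. That leaves the DNA. Normally I would expect SDS to release a short duplex and send it far ahead, since glutaraldehyde links proteins much more readily than it attaches them to double-stranded DNA.

But could the duplex stay anyway? Four p53 core domains grip the consensus site, with linkers leading to the tetramerization domain. Crosslinking that assembly could lock it around the DNA without any covalent bond to the DNA itself. No heating step is described, and the gel runs cold, both of which favour survival of such a complex.

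How much would matter? Two micrograms of p53 is about 46 pmol of subunits, carrying roughly 23 pmol of phosphate, whereas the DNA supplies about 600 pmol of phosphorus. An average tetramer has two phosphates and one duplex has about 38. Retention in just 5% of tetramers would therefore nearly double the signal. If double tetramers retain slightly more or less DNA per subunit, I would see convincing enrichment or depletion with no difference in phosphorylation. Blank slices and protein stocks would miss this, and triplicates would reproduce it.

I can't be sure how much DNA survives, but so little is needed that I consider this a serious risk, and I would not run the plan as it stands. I would first take unphosphorylated p53 through the identical fixation and gel, with and without duplex, and measure both bands. If DNA adds negligible phosphorus, the ICP-MS comparison can proceed. If it adds a measurable amount, I would quantify Ser392 phosphorylation in the bands by peptide mass spectrometry instead, because phosphorylation may itself change DNA retention and make simple subtraction unreliable.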